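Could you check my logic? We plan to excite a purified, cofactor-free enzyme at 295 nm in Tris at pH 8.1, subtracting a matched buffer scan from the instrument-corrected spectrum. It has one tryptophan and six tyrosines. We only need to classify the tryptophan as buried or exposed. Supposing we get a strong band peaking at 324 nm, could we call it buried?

Most people would first worry about water's Raman line, near 328 nm, but your buffer subtraction takes care of that.

What buffer can't remove is light from other parts of the protein. Overlapping emitters merge into one band, whose maximum is drawn toward the unwanted one. At your pH some tyrosines may be ionized, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. It can make a buried tryptophan seem partly exposed, and it may well contribute to your spectrum.

However, to fool you it would have to drag an exposed tryptophan's peak down to 324 nm, and light centred above 340 nm can't do that. If it is present, your tryptophan's own maximum lies at a still shorter wavelength, which only strengthens the case. So yes, run the scan as planned, and with that result report the residue as buried.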